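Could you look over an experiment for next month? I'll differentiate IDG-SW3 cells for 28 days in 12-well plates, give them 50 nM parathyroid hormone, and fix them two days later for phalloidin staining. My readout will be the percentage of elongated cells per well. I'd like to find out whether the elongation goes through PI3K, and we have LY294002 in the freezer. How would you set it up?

Most people would start with that LY294002 alone. It will block elongation, but wortmannin, a more selective PI3K inhibitor, doesn't in these cells, so your conclusion would reflect what your freezer held.

Order wortmannin now as a chemically unrelated partner. In separate wells, titrate it up to 1 µM and LY294002 up to 25 µM. Keep replenishing the wortmannin, and blot for phospho-Akt early and at fixation. If the signal survives or rebounds, fix the dosing. With suppression confirmed, credit PI3K if both drugs stop elongation, and pursue an off-target if only LY294002 does.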